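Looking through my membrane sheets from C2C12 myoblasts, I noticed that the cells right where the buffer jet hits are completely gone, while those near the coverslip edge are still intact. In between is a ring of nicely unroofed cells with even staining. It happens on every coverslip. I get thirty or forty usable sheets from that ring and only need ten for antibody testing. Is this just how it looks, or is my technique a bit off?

That's just how it looks, and your technique sounds fine. The shear is strongest where the jet lands and weakens outward, so cells are stripped from the center, unroofed in a ring, and left intact at the edge. Getting thirty or forty evenly stained sheets on every coverslip when you need ten is a good result, so I'd change nothing and get on with the antibody testing.

Take your ten from the middle of the ring, since sheets at the inner edge can be torn and those at the outer edge may retain cytoplasm that adds background. Choose them using a membrane stain or another reference channel, so you aren't selecting for bright antibody signal. The bare center is a handy landmark: find it at low magnification and move outward until you reach flat sheets with no nucleus.

Keep the imaging settings the same between coverslips and include a secondary-only control. It's also worth noting your nozzle height, angle and pressure now, so you can reproduce the same ring later.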